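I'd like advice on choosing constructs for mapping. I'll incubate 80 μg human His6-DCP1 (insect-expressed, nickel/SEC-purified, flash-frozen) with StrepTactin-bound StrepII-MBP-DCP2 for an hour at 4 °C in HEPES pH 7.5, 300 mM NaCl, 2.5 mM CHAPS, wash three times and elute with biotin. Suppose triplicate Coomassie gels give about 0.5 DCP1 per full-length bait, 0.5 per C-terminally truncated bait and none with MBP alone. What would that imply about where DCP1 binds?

Equal recovery with both baits, and none with MBP, points to the part of DCP2 that the constructs share. One concern is that saturation could hide a contribution from the tail. Assuming DCP1A, 80 μg is roughly 1.2 nmol, giving low micromolar concentrations in typical volumes. That could mask a severalfold affinity difference, but it would not rescue loss of an essential site through three washes in 300 mM NaCl. A ratio of 0.5 neither excludes saturation nor establishes stoichiometry, since staining, DCP1 trimerisation and wash losses all affect it.

Band identity also matters. DCP1A runs at roughly 70 to 75 kDa, near MBP fused to the DCP2 core, so bait or its breakdown products could be counted as prey. Bait-only lanes would expose this, and an anti-His blot would resolve any overlap.

Because human DCP1 and DCP2 associate weakly without EDC4, a co-purified insect protein might conceivably bridge them. However, supporting this much binding after nickel and size-exclusion purification would probably require enough contaminant to show on Coomassie, so clean gels make that unlikely.

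The result would imply that the deleted C-terminus is dispensable under these conditions and that the retained region is sufficient for DCP1 binding. It would not exclude secondary tail contacts. The N-terminal regulatory domain is the likeliest site, by analogy with yeast. The next constructs should be that domain (roughly residues 1 to 95), the Nudix domain (roughly 95 to 245) and the tail alone, compared with the intact core across a DCP1 titration.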